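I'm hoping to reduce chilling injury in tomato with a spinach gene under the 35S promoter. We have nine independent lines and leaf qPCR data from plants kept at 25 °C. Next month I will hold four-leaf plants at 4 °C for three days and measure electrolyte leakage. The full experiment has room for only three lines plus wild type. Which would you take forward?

The natural choice is the three highest expressers at 25 °C. However, stress can alter 35S activity and RNA turnover, and if those lines lose the transcript in the cold, you could miss real protection.

Run a small expression test first. Keep four-leaf plants of every line and wild type at each temperature, and collect at least three independent leaf pools within the three-day window. Check that your reference genes are steady during chilling.

For each sample, ΔCt is the transgene Ct minus the mean reference Ct. Take forward the three lines with the smallest ΔCt at 4 °C. Also report retention, 2^−(ΔCt cold − ΔCt warm), with the leakage data. A two-cycle rise means that about a quarter remains, though you should weigh it against replicate spread.

Replace any line that drops alone. If independent lines drop together, unchanged leakage cannot rule the gene out, and I would next chill plants carrying an unrelated reporter with your promoter and terminator. The evidence behind this precaution is narrow and concerns salt, so your transcript may prove stable.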